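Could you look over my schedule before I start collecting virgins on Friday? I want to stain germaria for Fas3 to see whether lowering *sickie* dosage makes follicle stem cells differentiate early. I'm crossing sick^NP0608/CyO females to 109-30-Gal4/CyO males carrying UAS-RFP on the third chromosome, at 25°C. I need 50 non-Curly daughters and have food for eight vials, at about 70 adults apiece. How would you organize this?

Replace this cross before Friday, because 109-30-Gal4 is itself an insertion in *sickie* and fails to complement sick^NP0608. Non-Curly adults will be near zero instead of one third, and more vials won't fix that.

Use your food to cross the driver to *sick* RNAi with temperature-sensitive Gal80. Raise the offspring at 18°C, then shift adults to 29°C before staining. Give controls the same driver and shift, since that chromosome already impairs one *sick* copy.

Occasional survivors haven't been ruled out. You can check with one vial, but don't schedule dissections around them.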